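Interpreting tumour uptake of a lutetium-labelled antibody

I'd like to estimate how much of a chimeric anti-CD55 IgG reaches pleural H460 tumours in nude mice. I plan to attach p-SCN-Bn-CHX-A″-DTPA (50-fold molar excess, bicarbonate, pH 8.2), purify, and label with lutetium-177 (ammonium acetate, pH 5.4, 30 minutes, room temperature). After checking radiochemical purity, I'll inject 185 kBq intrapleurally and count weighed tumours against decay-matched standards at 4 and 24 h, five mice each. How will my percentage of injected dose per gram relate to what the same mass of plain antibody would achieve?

Let's ask what could make the labelled antibody behave differently. The chelator attaches to lysines, so it could obstruct the binding site. But a 50-fold excess is only what we add, and hydrolysis and incomplete reaction typically leave roughly a few chelators per IgG, spread over dozens of lysines. We would need heavy substitution or an unusually reactive lysine in the binding site to lose much binding. That is possible but unlikely, and room-temperature labelling at pH 5.4 is gentle. Radiochemical purity won't test this, so an antigen-excess cell-binding assay is a sensible confirmation.

Next, does the lutetium follow the antibody? This chelate holds it well over 24 hours. After internalisation and degradation, the metal stays in cells, so we count cumulative delivery, which can somewhat exceed the intact antibody remaining. That should matter little at 4 hours and modestly at 24, and delivery is what we want to estimate.

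We should therefore expect our percentage of injected dose per gram to approximate what the same mass of plain antibody would deliver by the same route, perhaps slightly lower if a minority has lost binding. We can use it without a correction factor, reporting the protein dose alongside it and remembering that it includes both bound and unbound antibody in the tumour.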